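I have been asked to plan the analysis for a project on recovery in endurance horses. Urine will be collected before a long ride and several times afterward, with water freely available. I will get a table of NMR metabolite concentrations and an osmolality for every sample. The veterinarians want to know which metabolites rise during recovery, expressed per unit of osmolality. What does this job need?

I should plot each raw concentration against osmolality on log axes before dividing anything. A slope near one supports division. A reading that ignores dilution will instead track 1/osmolality once divided, so urine four times as dilute gives a false fourfold rise. Whether these horses have such readings is something to check. I will also serially dilute pooled urine to see what stays quantifiable and dilutes properly, since a real rise can look flat too. Then I will try excluding analytes that are broadly unreliable, or narrow in range and unrelated to osmolality, and divide the rest.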